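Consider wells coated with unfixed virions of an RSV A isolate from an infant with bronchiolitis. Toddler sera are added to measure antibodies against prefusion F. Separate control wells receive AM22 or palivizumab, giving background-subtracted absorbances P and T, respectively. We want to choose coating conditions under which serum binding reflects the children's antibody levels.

Binding depends on both antibody and surviving antigen. P tracks prefusion F, whereas T tracks both conformations. Losing the prefusion shape therefore lowers P and leaves T unchanged, so P/(P + T), divided by its baseline value, reveals damage that T alone hides. Many clinical isolates are less stable at 4 °C than at 20 °C, and a refrigerated day can sharply reduce P, probably depressing serum readings too. Since prefusion F also decays at 20 °C, coat briefly at that temperature and assay immediately. Plate-bound behavior remains uncertain, so accept cold coating only if this ratio stays near one.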